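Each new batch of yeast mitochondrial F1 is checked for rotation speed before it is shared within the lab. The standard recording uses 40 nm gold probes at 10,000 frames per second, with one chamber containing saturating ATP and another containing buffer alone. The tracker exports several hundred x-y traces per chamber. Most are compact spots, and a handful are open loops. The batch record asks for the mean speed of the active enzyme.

The compact spots deserve attention, because they may include most of the working motors. Open loops can overrepresent slow ones, so a loop-only average may understate the batch's speed. Decide membership and speed from spectra.

1. Process every trace from both chambers. Exclude only pairs, judged by brightness or radius, and tracks that switch probes, since neither reports one probe's motion.

2. Take the two-sided power spectrum of x + iy, naming the motor's side F and the other R. Random motion is balanced between them, so an excess reveals turning.

3. Evaluate sum(F − R)/sum(F + R) up to 5,000 Hz. Begin at 10 Hz or 5% of the usual speed, whichever is smaller, to keep drift out.

4. Where a probe stalls, fit its angle with a robust piecewise trend. Use the longest interval exceeding one-third of its top speed, so that pauses do not dilute the signal.

5. Read revolutions per second from the center of a Gaussian fitted to that interval's F − R. Do not substitute an angle slope, which drops turns whenever noise fakes a center crossing.

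6. Pass probes scoring at least 0.15 overall and 0.2 while turning, with at least 80% of the difference area under the Gaussian. These starting values demand a directional peak regardless of shape.

7. Graph score against apparent angular speed. Buffer should be symmetric about zero, and ATP should add one tail. Raise thresholds until buffer yields almost nothing, and mirror them to estimate false positives.

8. Identify clean loops, which have no more than 2% of points within one-third of the fitted radius. Compare their angle and spectral speeds to verify the estimator. Compare their spectral speeds with the remaining rotors' to gauge selection bias, whose size is not well established.

9. Record the mean of all passing probes. Mark any older loop-only entries as possibly low, so that batches are compared fairly.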